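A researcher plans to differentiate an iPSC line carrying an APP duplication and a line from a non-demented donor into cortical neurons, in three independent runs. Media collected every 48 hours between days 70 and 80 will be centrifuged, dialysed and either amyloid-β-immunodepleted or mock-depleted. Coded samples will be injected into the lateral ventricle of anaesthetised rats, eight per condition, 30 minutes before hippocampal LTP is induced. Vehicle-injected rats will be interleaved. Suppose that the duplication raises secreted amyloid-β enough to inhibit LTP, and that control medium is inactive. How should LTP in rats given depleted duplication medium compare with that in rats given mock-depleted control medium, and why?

LTP should be about the same in the two groups, with both showing robust, sustained potentiation similar to that in vehicle-injected rats.

The extra APP copy increases amyloid-β secretion, and that amyloid-β is what inhibits LTP. Effective immunodepletion lowers it below the inhibitory concentration, so the duplication medium loses its effect. Control medium is already inactive, and mock depletion should leave it so. Mock-depleted duplication medium, which retains its amyloid-β, should be the one that impairs LTP.

With only one line per genotype, a quirk of reprogramming or clone selection could in principle distinguish the media. To alter this prediction, however, it would have to produce a second factor that affects LTP, survives dialysis and escapes depletion, and nothing here suggests one. The inhibition is stipulated to arise from the duplication's amyloid-β, and depleted and mock-depleted duplication samples share the same cell background. Additional lines would show how widely the finding applies, but the expected result for these two remains normal LTP in both groups.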